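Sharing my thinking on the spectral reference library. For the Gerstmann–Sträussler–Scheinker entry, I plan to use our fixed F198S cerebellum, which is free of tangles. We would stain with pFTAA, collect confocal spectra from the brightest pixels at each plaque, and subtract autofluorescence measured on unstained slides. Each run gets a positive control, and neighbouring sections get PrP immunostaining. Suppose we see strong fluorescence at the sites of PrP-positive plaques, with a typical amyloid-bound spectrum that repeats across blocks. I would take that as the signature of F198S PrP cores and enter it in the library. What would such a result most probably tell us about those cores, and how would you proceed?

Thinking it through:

The library entry is meant to describe PrP cores, whereas the measurement describes whatever binds pFTAA most brightly at a plaque. Because pFTAA recognises many amyloids, those need not be the same material.

Tau is an obvious competitor in F198S disease, but tangle-free cerebellum makes it a small concern. Autofluorescence is addressed by the unstained slides and would hardly mimic a typical bound spectrum. The positive control shows that the dye works, although it cannot show that these particular fixed cores bind it.

That leaves the identity of the bright pixels. PrP staining on a neighbouring section locates a plaque without establishing which part of it fluoresces. In F198S disease, particularly in older patients, amyloid beta can be deposited around PrP cores, and an absence of tangles does not exclude it. Amyloid beta binds pFTAA strongly, while a compact, fixed core might admit little dye or fluoresce weakly. Selecting the brightest pixels could therefore sample a rim of another protein, or peripheral PrP with different packing. Either would give a convincing spectrum, repeat across blocks and pass every planned control.

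The result would thus most probably show that the plaques contain or adjoin pFTAA-binding amyloid, while leaving the signature of their cores unestablished. Whether this cerebellum contains amyloid beta is uncertain, but misattribution is plausible enough to justify holding the entry.

The way forward is to record spectra from anatomically defined cores and rims separately, regardless of brightness, and then immunostain those same imaged sections for PrP and amyloid beta. The spectrum belongs in the library as a core signature only if it comes from PrP-positive centres lacking amyloid beta. If the centres are dark, the entry should report weak or absent core labelling under these conditions.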